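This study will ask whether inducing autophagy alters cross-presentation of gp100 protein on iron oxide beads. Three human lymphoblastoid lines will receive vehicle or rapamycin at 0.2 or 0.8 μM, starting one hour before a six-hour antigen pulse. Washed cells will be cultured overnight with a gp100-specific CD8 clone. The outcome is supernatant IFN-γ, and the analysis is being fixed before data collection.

We anticipate lower IFN-γ. Limited evidence indicates that rapamycin can dampen even processing-independent responses after washout, with viability, uptake and MHC-I apparently intact. Bead responses alone therefore cannot measure processing.

Every line and treatment will include minimal peptide, matched to the beads at a subsaturating vehicle response. Per experiment, we will calculate D = ln(drug/vehicle for beads) − ln(drug/vehicle for peptide) and test its mean against zero, assuming proportional suppression of both arms. Parallel declines will suggest general suppression. Only a nonzero D unexplained by labelled-bead uptake will be attributed to processing.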